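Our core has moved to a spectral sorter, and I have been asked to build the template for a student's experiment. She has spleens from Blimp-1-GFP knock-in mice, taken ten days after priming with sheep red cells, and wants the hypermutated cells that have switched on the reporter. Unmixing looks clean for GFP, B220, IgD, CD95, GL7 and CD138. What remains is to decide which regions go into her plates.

I should plot GL7 against GFP within B220-positive, IgD-low, CD95-positive cells, then collect all GL7-positive reporter-expressing cells plus the bright cells with little or no GL7. Cells appear to lose GL7 as Blimp-1 rises, so a standard germinal center gate would miss mutated cells however clean my unmixing is. I will reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, both mostly germline now. Evidence on that dim fraction is thin, so I will have her sequence a few cells from rejected regions as well as retained ones.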